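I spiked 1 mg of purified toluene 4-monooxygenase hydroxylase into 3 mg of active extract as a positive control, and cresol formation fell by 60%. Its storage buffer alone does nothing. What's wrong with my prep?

Probably nothing. My best bet is that you've upset the component ratio. The hydroxylase needs the effector protein T4moD and the ferredoxin T4moC to turn over, and 1 mg is probably several times what your extract already contains. The excess can tie up those partners, especially if some of it is inactive but still binds them.

Titrate 0, 0.03, 0.1, 0.3 and 1 mg into the same amount of extract, measuring initial rates. Then use the 1 mg dose to separate the causes:

- If extra T4moD or T4moC restores activity, the partners were limiting. Start with about two of each per hydroxylase protomer, and titrate T4moD because an excess can inhibit.
- If cresol formation starts normally and stops early, uncoupled turnover may be draining NADH or making peroxide. Add catalase and an NADH regenerating system.
- If no dose stimulates even with added partners, suspect iron-poor or damaged hydroxylase. Check for about two irons per protomer, and if it's low, supplement the next culture with iron.

If you have no purified partners, extract from a strain expressing them without the hydroxylase will do. That also makes a better positive control, since an already active extract may have no use for more hydroxylase.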